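What else leaves a protein when you replace a piece of it?

Trypsinogen becomes active when its leading segment is cut off. Exchange that segment for another protease's cleavage site, and both yield and activity fall, making a good site look poor. The discarded segment possibly also helps the protein fold or present the site.

In the fly guidance receptor Robo3, a domain swap intended to prevent cleavage fails to do so, for unknown reasons. It does abolish binding to a partner that raises the receptor's surface level, so weak signalling could be wrongly blamed on lost cleavage. Each designer edits a region for one purpose and risks sacrificing another.

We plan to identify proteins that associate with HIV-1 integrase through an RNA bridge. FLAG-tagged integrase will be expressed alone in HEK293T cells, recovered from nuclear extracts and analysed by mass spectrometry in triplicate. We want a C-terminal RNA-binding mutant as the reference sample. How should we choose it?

Here the edited region is the RNA-binding surface, and the counterpart of Robo3's partner is INI1/SMARCB1, a chromatin-remodelling subunit that binds the same residues directly. INI1 and its companions could vanish from the mutant sample and be listed as RNA-bridged.

Smaller edits are worth trying in Robo3, but in integrase even the single substitutions tested fail to separate the functions. K264A/K266A and R269A/K273A weaken both to a similar extent, and normal folding, catalysis or LEDGF binding says nothing about this overlap.

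1. Purify His-SUMO-tagged INI1 183–304, since 183–265 binds poorly.
2. Test GST-tagged C-terminal domains against it and biotinylated TAR RNA in parallel, subsaturating Alpha assays at about 100 mM NaCl.
3. Calculate (mutant − background)/(wild type − background) for each partner, and confirm with full-length integrase.
4. If both interactions fall, label missing proteins "surface-dependent", and require independent evidence before calling any RNA-bridged.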